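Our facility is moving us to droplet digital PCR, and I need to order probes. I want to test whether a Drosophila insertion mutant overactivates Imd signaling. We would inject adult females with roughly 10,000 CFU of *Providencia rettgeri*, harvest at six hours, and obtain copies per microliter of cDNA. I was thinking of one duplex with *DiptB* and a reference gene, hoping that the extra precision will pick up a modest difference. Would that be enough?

Order an *Attacin D* (*AttD*) probe and make that your main duplex. Under your infection conditions, flies that lack Pirk or Pickle make extra *AttD* RNA without making extra Diptericin RNA. That is a property of the sample, so counting droplets won't remove the problem.

Keep *DiptB*, and add *DiptA*, as secondary assays on the same cDNA. Dilute each reaction enough to leave plenty of negative droplets. Divide target copies by reference copies, correcting for any difference in dilution, and then divide by the mean ratio for infected wild type. Include unchallenged females of every genotype and several independent pools per group.

Findings vary from lab to lab, so run a *pirk* mutant too and check that its *AttD* exceeds infected wild type. If none of the three assays picks it out, try another time, dose or transcript before calling your insertion negative. If *AttD* picks it out, judge the insertion on *AttD*, and take any increase forward to a rescue experiment without waiting for *DiptB* to agree.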